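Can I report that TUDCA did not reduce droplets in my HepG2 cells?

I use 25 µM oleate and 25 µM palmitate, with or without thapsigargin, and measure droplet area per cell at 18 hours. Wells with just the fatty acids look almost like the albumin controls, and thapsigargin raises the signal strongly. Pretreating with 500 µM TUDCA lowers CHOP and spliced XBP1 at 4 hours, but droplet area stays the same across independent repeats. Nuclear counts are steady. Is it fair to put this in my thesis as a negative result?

A quick verdict that excess fat hid your rescue would be wrong, and would send you off on an unnecessary titration. That problem arises when palmitate is high, perhaps 200 µM, and the fatty acids produce much of the signal themselves. Your load is light, and your fatty-acid-only wells sit near the albumin controls. Nearly all the induced lipid therefore depends on adding thapsigargin, and TUDCA had ample room to show an effect.

So yes, write it up as you normally would. Average the wells within each repeat, compare stressed cultures with and without TUDCA as pairs, and give the difference with its confidence interval. The interval tells readers how large a reduction you can exclude. Show the transcript data and nuclear counts beside it, since they indicate that the drug was active and the cells were retained.

You could write, "TUDCA reduced early ER stress markers without detectably reducing lipid accumulation under these conditions." Keep the claim to that dose and time point, because lowering two markers does not show that all ER stress signaling stopped.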